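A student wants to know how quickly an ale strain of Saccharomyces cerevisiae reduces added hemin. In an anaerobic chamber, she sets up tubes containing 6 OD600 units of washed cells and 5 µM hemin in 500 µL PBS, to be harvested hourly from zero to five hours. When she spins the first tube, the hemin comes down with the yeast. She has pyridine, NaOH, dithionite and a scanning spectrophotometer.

**1. Why should she avoid extracting the pellet with the standard 40% pyridine reagent?**

At that strength, ferrous signal keeps accumulating after harvest, and she would credit it to the living yeast. Lysis probably supplies the reductants, although this is unproven. At 10–20%, readings hold fairly steady even with NaOH present.

**2. How should she recover the heme?**

Keeping oxygen and ferricyanide out, she strips the cell surfaces for 1–2 minutes with 600 µL of 10% pyridine in 0.2 M NaOH, then spins at once. With the yeast gone, she adds 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to 500 µL of supernatant. She reads this 20% mixture in a sealed cuvette, checking that successive scans agree, and adds dithionite last.

**3. How does she obtain a rate?**

She plots 100 × A557 before dithionite / A557 after against harvest time, using baseline-corrected values, and takes the slope. Up to about a fifth may look reduced at the outset, so one endpoint would exaggerate the sustained rate.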